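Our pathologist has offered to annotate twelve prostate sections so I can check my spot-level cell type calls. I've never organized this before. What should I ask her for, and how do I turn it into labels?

Ask her to outline regions in QuPath on the H&E images of the sections you profiled, without seeing your calls.

1. Agree on classes: tumor with Gleason pattern, benign glands, PIN, stroma, lymphoid aggregates, and uncertain or artifact.
2. Pilot one section together to settle detail and timing. If time is short, request representative regions from all twelve.
3. Export the outlines as GeoJSON and overlay your spots in full-resolution pixel coordinates to check alignment.
4. Label each spot when one class covers at least 70% of it. Score mixed spots separately and exclude unannotated ones.
5. Have her repeat two sections a few weeks later to estimate reproducibility.
6. Outlines can miss whole infiltrates, making correct calls look wrong. Have strong immune calls outside her lymphoid outlines graded blind, ideally by a second pathologist, shuffled with outlined immune and random spots.

Regions contain several cell types, so test for expected enrichment, such as luminal cells in glands, and report results per patient.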